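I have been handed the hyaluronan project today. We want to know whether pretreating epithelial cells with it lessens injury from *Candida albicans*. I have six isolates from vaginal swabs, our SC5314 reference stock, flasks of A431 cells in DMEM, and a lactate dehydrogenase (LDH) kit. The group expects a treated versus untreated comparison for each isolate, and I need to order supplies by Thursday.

I can only see protection if there is injury to prevent. That takes hyphae and the candidalysin they release. My first instinct is to keep the DMEM and drop the serum, but most vaginal isolates barely filament that way. SC5314 is filamentous enough to work regardless, so I could get a reassuring control and six useless comparisons. Putting serum back would add background LDH and encourage hyphal clumps. I need to order RPMI-1640.

My procedure will be as follows.

1. I will seed about 5 × 10⁴ cells per well in 96-well plates and grow them to confluence in RPMI with 10% serum.
2. I will starve them overnight in serum-free RPMI, then pretreat with hyaluronan or vehicle.
3. I will replace the medium with 100 µL of serum-free, phenol red-free RPMI and add yeasts in another 100 µL of it. I want one yeast per 100 cells, so 5 × 10⁴ cells need 500 yeasts, from a suspension at 5 × 10³/mL.
4. Every plate will carry uninfected and SC5314 wells, with and without pretreatment.
5. After 24 hours at 37°C in 5% CO₂, I will look for hyphae, spin gently, and assay the supernatants.
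6. I will calculate 100 × (isolate − uninfected)/(reference − uninfected). The numerator will use matching pretreatments, while the denominator will always use vehicle wells to keep the scale fixed.

Untreated isolates will probably give only a tenth to a third of the reference's damage, which leaves a narrow window. I should therefore pilot several first, making sure that they repeatedly exceed background and that uninfected cells tolerate the switch. If only SC5314 works, I will revisit the conditions. The support for this setup is limited to vaginal isolates on A431, and the dose may not be optimal, so moving to primary cells would mean comparing media again.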